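It is tempting to read a B cell without the marker GL7 as one whose antibody genes are unmutated. In immunised mice, however, one mutated population has little GL7, probably because it is becoming plasma cells. Sorting strictly on the marker discards it.

Similarly, a mutation restoring maize pollen fertility seems bound to appear in every fertile descendant. But new restorers arise in other genes, so insisting on perfect agreement can eliminate the right candidate. Both rules exclude real cases with an ordinary reason for being exceptions.

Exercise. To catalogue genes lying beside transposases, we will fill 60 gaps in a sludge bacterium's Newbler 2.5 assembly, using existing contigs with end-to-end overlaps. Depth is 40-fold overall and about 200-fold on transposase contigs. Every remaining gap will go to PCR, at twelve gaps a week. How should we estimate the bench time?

Solution. The schedule depends on how many bridges the overlap rule rejects. That rule corresponds to the GL7 gate or the demand for every descendant, and the legitimate exceptions are transposase contigs, each representing about five loci. Their tips often carry sequence from just one, spoiling the overlap at the others. Counting gaps after this filter would book PCR for sequence we already have.

Revise the filling first. Search each gap-facing 1,000 bases with BLASTN, starting at identity above 95% and an E-value below 1e-10 over the aligned part. Accept properly oriented hits extending into the gap despite a mismatching repeat tip. After inspection, trim the tip, use the unique flank there, and merge each overlap once. Check fills against mate-pair distances, then divide the number still open or doubtful by twelve.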